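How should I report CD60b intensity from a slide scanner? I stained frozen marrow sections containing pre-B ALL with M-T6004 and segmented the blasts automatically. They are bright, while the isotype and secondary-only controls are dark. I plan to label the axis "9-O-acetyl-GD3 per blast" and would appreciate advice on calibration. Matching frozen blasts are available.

Measure the ganglioside in a lipid extract of the matching blasts before putting its name on that axis. Use mass spectrometry or a thin-layer immuno-overlay, and omit any alkaline cleanup so that the acetyl ester survives.

Your sections contain glycoproteins as well as lipids, and neither of your controls distinguishes between them. M-T6004 and D1.1 both react with many proteins from pre-B ALL cells. These include sialylated nucleolin at approximately 100 kDa and a further band at approximately 75 kDa. A scanner adds together all bound antibody, so it may overstate the lipid by an unknown amount.

To check your material, prepare a lysate in 1% Triton X-100 at pH 7.4 and blot it with M-T6004. Enough O-acetylation remains on proteins after SDS-PAGE and transfer to be detectable. Then immunoprecipitate nucleolin and probe it with the same clone. Your bands may differ, since the known pattern comes mostly from a single patient-derived line.

Label the imaging axis "M-T6004 immunoreactivity per blast" and present the lipid measurement separately.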